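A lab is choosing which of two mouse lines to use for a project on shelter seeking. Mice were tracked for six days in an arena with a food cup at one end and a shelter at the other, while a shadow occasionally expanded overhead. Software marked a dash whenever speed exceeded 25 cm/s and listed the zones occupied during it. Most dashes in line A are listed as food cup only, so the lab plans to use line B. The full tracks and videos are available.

**1. Do these labels justify dropping line A?**

They do not yet justify it. A mouse accelerates before crossing the threshold and slows before stopping, so a dash may be just the fastest piece of a journey. At 25 cm/s, a 0.3 s dash covers only 7.5 cm. A mouse that bolts from the cup and trots into the shelter is scored as cup only, while one that stays fast all the way is scored as visiting both. The lines could make identical trips and differ only in where they run fastest.

**2. How should the lab find out where the mice went?**

It should relabel every dash with the surrounding track included.

First, merge fragments of one movement, such as those under 0.8 s apart, and take counts, speeds and durations from these unextended dashes. Next, extract positions from 1 s before onset to 1 s after offset, and plot the portions before, during and after in different colors. Label each dash and each extended path as cup, shelter, both or neither.

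For each set of labels, fit a multilevel multinomial model:

log[P(category)/P(neither)] = line × day + mouse-specific intercept and day slope.

Compare predicted probabilities, since coefficients can mislead if "neither" is rare in one line. Report both analyses.

**3. What would support choosing one line?**

The choice should rest on extended paths that end in shelter, so record the order of visits. "Both" also includes trips toward food.

One second is only a starting value, and the size of the undercount cannot be assumed. Check when dash-aligned speed returns to baseline, confirm on video, and repeat with 0.5 s and 2 s. Because longer paths touch more zones anyway, compare equally long dash-free windows matched for mouse, shadow period and starting zone. Flag windows overlapping other dashes. If the line difference disappears after extension, the original labels give no reason to prefer B.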